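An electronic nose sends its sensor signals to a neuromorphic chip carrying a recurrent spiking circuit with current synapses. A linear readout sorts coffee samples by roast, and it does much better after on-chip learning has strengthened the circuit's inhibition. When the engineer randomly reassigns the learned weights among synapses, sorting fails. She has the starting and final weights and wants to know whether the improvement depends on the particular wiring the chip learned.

**Does the failure settle it?**

No. Reassignment can leave heavily driven neurons short of inhibition, damaging the circuit.

**What should she test?**

She should load random weights from the starting distribution, with learning off, and scale inhibition until the ratio of mean inhibitory to excitatory charge per spike equals the trained chip's. After confirming similar firing, she should refit the readout and score unseen samples.

**How should she read the outcome?**

Such a circuit can recover nearly all the improvement, in which case balance suffices for this task. A remaining shortfall supports learned wiring.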